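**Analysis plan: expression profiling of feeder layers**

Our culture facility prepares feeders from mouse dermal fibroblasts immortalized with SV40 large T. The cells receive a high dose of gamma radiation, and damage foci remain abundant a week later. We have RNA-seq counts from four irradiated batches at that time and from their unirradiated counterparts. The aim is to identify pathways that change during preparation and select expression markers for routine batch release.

**Expectation.** The p53 pathway will remain among the candidates, with induction as the provisional prediction. Excluding it on account of large T would confuse an inhibited protein with a missing gene. Under sustained telomere uncapping, fibroblasts immortalized this way can induce p53 targets and cease proliferating. Persistent radiation damage may act similarly, but that extension needs testing here.

**Primary analysis.** We will verify that Trp53 is intact, model expression by batch and treatment, and order genes by the signed treatment statistic. Hallmark p53 and senescence sets will be tested for positive enrichment at a false discovery rate of 0.05. Because Cdkn1a responds to other regulators, calling the pathway induced will require support from further targets, such as Mdm2 and Gdf15.

**Validation.** Release thresholds will come from our own quantitative PCR against unirradiated cells. Colony assays will detect survivors capable of overgrowing a batch.

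**Interpretation.** No absent response will be attributed to p53 inactivation until the primary analysis is complete. Enrichment alone will establish neither p53 dependence nor a response as strong as that of primary feeders.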